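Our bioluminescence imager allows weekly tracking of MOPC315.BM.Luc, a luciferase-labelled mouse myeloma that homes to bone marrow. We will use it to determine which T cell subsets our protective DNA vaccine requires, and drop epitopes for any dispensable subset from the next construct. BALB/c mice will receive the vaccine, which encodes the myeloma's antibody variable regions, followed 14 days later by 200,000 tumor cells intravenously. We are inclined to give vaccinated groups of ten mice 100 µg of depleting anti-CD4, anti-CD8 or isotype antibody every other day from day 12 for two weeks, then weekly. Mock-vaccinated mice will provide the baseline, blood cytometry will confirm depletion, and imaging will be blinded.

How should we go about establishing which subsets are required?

Incomplete depletion could make a necessary subset look dispensable. Repeated 100 µg doses followed by weekly maintenance should normally keep numbers low, however, and cytometry will reveal recovery. Blood is an imperfect proxy for marrow, but marrow is readily reached by antibody, so this is a minor concern. Attenuation of light by bone is similarly unimportant, because it affects all groups alike, and blinded serial imaging of ten mice per group should reveal a major loss of protection.

Timing matters more. By day 12, CD4 cells have had nearly two weeks to license dendritic cells, support CD8 priming and help B cells make antibody against the myeloma's variable regions. Removing them then leaves primed CD8 cells, plasma cells and circulating antibody in place. Protection could therefore persist even if it depended entirely on CD4 help to develop. The proposed schedule tests which cells are needed around and after challenge, whereas deleting epitopes removes their contribution from the moment of vaccination. Reading continued protection as permission to drop helper epitopes risks producing a construct that no longer primes.

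Depletion can also change tumor growth independently of the vaccine. Anti-CD4 removes regulatory T cells, which could improve tumor control and offset lost help. Anti-CD8 could remove natural restraint directed at tumor antigens or luciferase, imitating a loss of vaccine protection. Undepleted mock-vaccinated mice cannot separate these effects from those of interest.

The best course is to keep the day 12 groups and make two additions. First, include groups whose depletion or isotype treatment begins a few days before vaccination and continues through challenge. Second, give mock-vaccinated mice matching depletions, so that protection is always measured against the same immune background. Loss of protection with early depletion alone would indicate a priming role, while loss under both schedules would indicate a continuing requirement. It is very likely that late depletion alone cannot justify the redesign, so treat a subset as dispensable only if protection survives its absence throughout.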